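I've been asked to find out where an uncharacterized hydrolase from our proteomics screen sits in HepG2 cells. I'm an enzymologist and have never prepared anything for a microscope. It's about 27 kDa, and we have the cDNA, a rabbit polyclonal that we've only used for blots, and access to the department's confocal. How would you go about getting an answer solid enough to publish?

I'd stain the endogenous protein and confirm with a tagged version and fractionation. Book confocal training first.

- Grow cells on collagen-coated #1.5 coverslips. Fix in 4% paraformaldehyde for 15 minutes, permeabilize in 0.1% Triton for 10, and block in 3% BSA for 30. Apply antibody overnight at 4°C (try 1:100 and 1:500), then fluorescent anti-rabbit at 1:500 for an hour. Wash with PBS between steps and mount with DAPI.
- If blank, try unmasking the epitope: replace Triton with 5% SDS in Tris-EDTA, pH 9, for 30 minutes, then 95°C for 5. Results vary, so check that organelle markers survive.
- Require any signal to disappear after knockout or siRNA, since polyclonals often cross-react.
- Express low levels with an HA tag at each end separately, as tags can block targeting, especially bulky ones like GFP. This also covers you if the polyclonal fails.
- Co-stain with mouse antibodies against the suspected organelle, then blot cell fractions alongside organelle markers.

Quantify overlap across three independent experiments.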